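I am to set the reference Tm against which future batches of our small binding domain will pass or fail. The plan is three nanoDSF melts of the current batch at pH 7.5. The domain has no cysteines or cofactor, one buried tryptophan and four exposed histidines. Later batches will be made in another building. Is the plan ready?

Variable disulfide formation is the obvious concern between batches, but there are no cysteines.

What remains is that one preparation will stand for the molecule itself. Anything stabilising that it absorbed along the way gets written into the standard, although different reagents and equipment may not supply it.

Those histidines could be carrying zinc. If so, my reference may be too high, and a cleaner batch from the other building could fail for being cleaner. Three agreeing melts wouldn't reveal that.

The plan needs a paired control, because even a protein with no metal requirement may owe part of its Tm to stray metal. I'll mix half the stock, and separately the buffer, with pH-equilibrated Chelex at about 50 mg/mL for an hour. After removing the resin and matching pH and concentration, I'll melt both halves in triplicate, plus untreated protein with 1 mM EDTA. If all agree, exchangeable metal is unlikely to matter in this batch. I'll specify the treated value and require the same treatment for future batches.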